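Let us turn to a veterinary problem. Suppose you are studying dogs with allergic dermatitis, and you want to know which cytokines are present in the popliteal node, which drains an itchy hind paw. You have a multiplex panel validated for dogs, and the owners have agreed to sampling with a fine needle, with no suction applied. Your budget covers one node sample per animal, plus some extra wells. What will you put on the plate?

Your starting choice should be the first flush of the second pass. I know the first pass sounds better, since the node is undisturbed and there is less blood. But that needle holds microliters, and you are about to dilute them roughly a hundredfold. Recovering too little can hurt more than a trace of blood. Second passes appear to give richer, steadier profiles, perhaps because the first puncture loosens tissue, although that explanation is untested.

So enter the same node twice, using a fresh 23G needle each time. Flush each needle four times with 1 mL of ice-cold PBS, into separate tubes. Spin at 400 g for five minutes and freeze the supernatants individually at −80°C. Pool only the cells, because later flushes carry less protein and would water down your signal. Write down how red each tube is, but never discard one just for its color.

Next, find out what blood contributes. In at least some dogs, fill an identical needle with blood from a skin prick, flush it with 1 mL of PBS, and treat it the same way. Serum diluted 1:100 gives you another comparison. With one detection rule throughout, count the proteins present in each aspirate but undetected in its control. Look at the cells too. In people, scarce monocytes, MAIT cells and Vδ2 T cells, with enriched follicular helper T cells, argue against much blood. You will need markers appropriate to dogs.

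Now, the evidence for this preference is slim, and it concerns healthy human necks. You have changed species, site and disease, so spend some spare wells comparing both first flushes on that count, overall abundance and correlation between dogs.

Finally, absence from diluted blood suggests enrichment without proving local secretion. Proteins also arrive in lymph or leak from damaged cells. To attribute them to the paw, you need a comparison node from another region.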